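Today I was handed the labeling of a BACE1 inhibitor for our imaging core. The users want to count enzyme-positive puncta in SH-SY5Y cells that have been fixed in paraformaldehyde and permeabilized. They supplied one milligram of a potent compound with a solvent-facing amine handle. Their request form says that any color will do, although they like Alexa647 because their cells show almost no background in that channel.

I will pick the dye for binding and worry about background afterward. It makes up about half of the finished ligand, so even a solvent-facing attachment can change potency a hundredfold. With Alexa647, a probe can look fine on live overexpressing cells and show nothing after fixation. I will start with the sulfonated rhodamine Alexa488. Since support for that choice is limited, I will measure conjugate and parent in one assay, then check that their fixed cells stain and that pretreatment with 2 µM unlabeled inhibitor abolishes the puncta.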